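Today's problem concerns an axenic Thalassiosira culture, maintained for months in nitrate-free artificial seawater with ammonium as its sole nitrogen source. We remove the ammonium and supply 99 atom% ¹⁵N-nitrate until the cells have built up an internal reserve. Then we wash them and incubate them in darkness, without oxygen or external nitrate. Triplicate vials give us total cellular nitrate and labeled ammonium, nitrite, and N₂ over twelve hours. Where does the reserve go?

Before comparing a labeled product with a total loss, ask what the cells contained when the tracer arrived. Diatoms raised on ordinary nitrate can hold on to it through starvation and washing. It then dilutes the tracer, and you have to measure the store's labeled fraction and divide your products by it.

These cells were raised on ammonium in nitrate-free medium, with no nitrifying microbes to make nitrate for them. They had no old nitrate reserve. What they now hold came from our bottle and has its enrichment, so we can do the straightforward budget.

First, put all measurements in the same units, such as nanomoles of nitrogen per vial. Correct the cellular nitrate for any in the water carried along with the pellet.

Second, subtract the final store from the initial store. That is the amount consumed.

Third, work out how much excess ¹⁵N each product gained over the same interval. For N₂, take the excess at mass 29 and add twice the excess at mass 30, because the heavier molecule carries two labeled atoms.

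Fourth, divide each gain by the nitrate consumed. You can multiply the denominator by 0.99 to allow for the tracer's purity, although that shifts the result by only about one percent. Use the replicate vials to estimate your uncertainty.

Fifth, plot the time courses and add the yields. You want to see products appearing while nitrate disappears, and a total that does not significantly exceed 100%.

Finally, take the result at face value. If ammonium accounts for nearly everything, report it as the main fate. If the sum falls clearly short and your analytical recoveries are good, there is something else to find. Test the medium for leaked nitrate and the cells' organic matter for assimilated label.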